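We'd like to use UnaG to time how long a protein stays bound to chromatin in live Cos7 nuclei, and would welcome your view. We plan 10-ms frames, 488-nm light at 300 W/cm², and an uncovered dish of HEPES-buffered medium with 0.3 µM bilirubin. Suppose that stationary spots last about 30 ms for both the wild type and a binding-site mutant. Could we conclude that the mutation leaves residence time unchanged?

You are timing a disappearance that has two possible causes: the molecule can leave, or its label can go dark. The faster process dominates the measurement. Where darkening is a reaction with light and oxygen, an abundance of both can give quite different molecules the same apparent lifetime.

In air, UnaG's off-rate per second is about 0.10 times the intensity in W/cm². That predicts spots lasting 33 ms in your uncovered dish even if neither protein ever lets go. You would underestimate both residence times and might miss a large difference, so the conclusion wouldn't follow.

Repeat with oxygen scavenged and bilirubin retained. Although UnaG switches by photo-oxidation, it still blinks under these conditions, with about fivefold longer events and more photons from each. The medium also protects Cos7 cells, probably by limiting reactive oxygen species, and they survive over three hours after up to 15 minutes at this intensity.

Into phenol-red-free DMEM with 2% glucose and 75 mM HEPES at pH 8, mix 560 µg/mL glucose oxidase, 400 µg/mL catalase and your bilirubin just before use. Include UnaG-tagged histone to measure the new ceiling, which should be near 170 ms, and interpret only lifetimes clearly shorter than that.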